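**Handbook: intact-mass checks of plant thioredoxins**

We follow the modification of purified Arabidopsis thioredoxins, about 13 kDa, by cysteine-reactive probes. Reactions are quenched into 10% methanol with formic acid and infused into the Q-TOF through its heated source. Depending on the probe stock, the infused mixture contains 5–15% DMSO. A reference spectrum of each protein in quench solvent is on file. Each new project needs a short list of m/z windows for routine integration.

Most people would start by copying the strongest peaks from the reference spectrum, perhaps moving up a charge because DMSO is slow to evaporate. Either choice can miss the best signal. At our DMSO levels, even acid-unfolded proteins can carry fewer charges, about two or three fewer near 15%. Compaction is a proposed but unconfirmed explanation.

1. **Estimate the position.** For 10–15% DMSO, multiply the reference average charge by 0.85–0.9. An average of 16 becomes roughly 14, which tells you where to look.
2. **Measure a matched control.** This step matters most. Use the exact sample solvent and final source settings, and acquire the entire envelope, because lower states may grow as higher ones fade.
3. **Scan DMSO if it varies.** Merge a steady protein flow with DMSO and diluent streams, changing their ratio at constant total flow. About forty one-second steps can suffice. Correct for dilution and transit delay so that each spectrum is assigned its true concentration. Flush between runs, since DMSO lingers in tubing.
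4. **Select the states.** Compute average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Keep the adjacent states with the greatest summed intensity, because the average and the tallest peak need not coincide.
5. **Convert to windows.** Use m/z = M/z + 1.007, where M is the average mass without any acid-released cofactor. For 13,000 Da at 14+, this gives 929.6. Add windows for the probe adduct so that product is counted too.
6. **Verify the selection.** It must contain the tallest peak, and sliding it one charge in either direction must not raise the sum. Repeat the DMSO-free control to detect carryover.

The evidence is narrow and other laboratories report varying behaviour, so trust step 2 over step 1. Measure from scratch for native buffers, unheated nanospray, much larger proteins or more than 15% DMSO.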